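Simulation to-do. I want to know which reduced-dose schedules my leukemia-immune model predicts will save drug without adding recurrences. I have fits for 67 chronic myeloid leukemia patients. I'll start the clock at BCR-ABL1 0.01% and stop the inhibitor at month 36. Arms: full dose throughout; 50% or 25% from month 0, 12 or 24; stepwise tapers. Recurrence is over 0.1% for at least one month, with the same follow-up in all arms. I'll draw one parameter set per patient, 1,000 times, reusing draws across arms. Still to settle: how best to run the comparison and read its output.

Let's put the drug saving on the board first. Full dose costs 36 full-dose months. Half dose from month 0, 12 or 24 costs 18, 24 or 30, and quarter dose costs 9, 18 or 27. Tapers add up the same way. What we need from the simulation is the recurrence cost of each saving.

Could the fixed 36 months manufacture the answer? Duration can affect residual leukemia and therefore absolute recurrence rates. But every arm starts at the same response level and stops at the same time, so duration is matched, and we already vary the time spent at reduced dose from 12 to 36 months. To mislead us more broadly, another window would have to reorder the schedules, which is a bigger demand than shifting their rates together. The window defines the scope of our answer. We would need other stop times only to make claims about other durations.

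We should also consider that a low dose may let disease escape before month 36. That matters most for early quarter dosing, but our recurrence definition handles it provided we apply it from month 0. We keep those patients in the denominator and count any restarted drug, so an early failure cannot look like a saving.

We can run the comparison as planned. For each of the 1,000 draws, we put the same 67 parameter sets through every arm and subtract the full-dose recurrence count from each arm's count. We plot the mean difference and its central 95% range against drug used, and show patients newly harmed and newly protected, since these can cancel. The range reflects parameter uncertainty in these 67 patients, each worth about 1.5 percentage points. We set an acceptable excess beforehand and choose the lowest-exposure schedule whose upper limit stays within it, reporting that as the model's prediction for stopping at 36 months.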